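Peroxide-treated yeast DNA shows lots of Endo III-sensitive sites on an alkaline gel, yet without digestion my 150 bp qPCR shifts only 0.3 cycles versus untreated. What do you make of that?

Those results are quite compatible, and probably nothing is wrong. The gel detects damage over many kilobases, while your qPCR samples only 150 bases. One lesion every 5 kb would dramatically shorten genomic DNA on an alkaline gel after digestion, yet only about 3% of your target strands would contain one. Even if every lesion blocked the polymerase, that would delay amplification by roughly 0.04 cycles. One per kilobase would give only about 0.2.

Also, an Endo III site isn't necessarily a polymerase block. The enzyme recognizes oxidized cytosines that are copied fairly readily, as well as thymine glycol, which blocks more strongly but is sometimes bypassed. Once a full-length copy has been made, it amplifies normally. I wouldn't convert your 0.3 cycles into a lesion frequency yet, since a 20% difference in input would explain it, and it's close to ordinary qPCR scatter.

Next, I'd run treated and untreated DNA with and without Endo III, using the digestion conditions that worked for your gel. Amplify both the 150 bp target and a longer one, around 2 to 3 kb, from the same locus, with a mix and extension time suited to that length. Use triplicates and check efficiency with a dilution series. The short product then serves as your approximate input reference. A treatment-dependent delay in the long product without digestion reflects breaks and blocking lesions, and the extra delay after digestion reveals sites that were being bypassed. At near-perfect efficiency, the normalized shift multiplied by 0.69 estimates the added lesions per strand of that amplicon.

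If the shift is still too small, move to a roughly 10 kb PCR, stop it in the exponential phase and quantify with PicoGreen. A half-input control should give about half the product. Keep nuclear and mitochondrial targets separate, since mitochondrial DNA often takes more peroxide damage. If you only need an overall lesion frequency, calculating number-average fragment lengths from your digested and undigested gel lanes may be enough.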